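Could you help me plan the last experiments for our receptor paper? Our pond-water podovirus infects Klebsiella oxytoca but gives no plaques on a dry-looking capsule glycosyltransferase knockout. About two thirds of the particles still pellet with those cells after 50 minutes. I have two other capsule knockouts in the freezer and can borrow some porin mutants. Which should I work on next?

First, see what polysaccharide your knockout still makes. Extract about 10⁹ CFU each of the wild type and all three capsule knockouts, and compare sizes on an alcian blue gel. Alongside, assay binding at matched densities after ten minutes and an hour.

Dry, resistant mutants, including wcaJ deletions, sometimes keep long chains that may capture phage. If only the knockouts with those chains bind, put the porins aside. Binding without detectable polymer would justify borrowing them. Other groups' experience is mixed, so let your own comparison decide.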